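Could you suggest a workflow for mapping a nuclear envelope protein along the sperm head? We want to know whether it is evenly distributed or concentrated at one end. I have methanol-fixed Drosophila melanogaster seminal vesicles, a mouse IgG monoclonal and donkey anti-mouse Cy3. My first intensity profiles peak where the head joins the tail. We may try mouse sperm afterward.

In mature sperm of this fly, most goat and donkey IgG secondaries bind at or beside the centriole on their own. That is exactly where your profiles peak, so an evenly distributed protein could appear polarized.

First, replace the donkey reagent with an anti-mouse VHH nanobody or an anti-mouse antibody made of chicken IgY. Changing dyes or moving to goat is unlikely to help.

Next, record profiles from mature sperm given only the new reagent, keeping dilution, incubation and exposure unchanged. Accept it if the nuclear base is blank. Support for these alternatives covers only a few conjugates, so this check matters. Early spermatids cannot substitute, because they can look clean with an unsuitable secondary.

Then run an isotype control at the concentration of your monoclonal, since mouse IgG might stick too. If enrichment appears only with the real primary, confirm it using a fluorescent fusion or sperm lacking the protein.

For mouse sperm, keep your usual reagents and controls. This behavior in flies is no reason to abandon IgG there.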